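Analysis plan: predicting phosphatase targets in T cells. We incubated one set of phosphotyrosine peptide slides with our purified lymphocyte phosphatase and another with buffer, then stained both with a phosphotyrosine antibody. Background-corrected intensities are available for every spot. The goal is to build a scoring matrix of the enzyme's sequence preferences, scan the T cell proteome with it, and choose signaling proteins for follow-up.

The natural first move is to train on every spot that dimmed. However, enzyme that stays bound can block the antibody, so that matrix might describe binding. We will first run an equal concentration of catalytic mutant and, separately, enzyme with 100 µM orthovanadate. Hits shared with the mutant will be investigated, since it may trap real substrates. We will also stain for retained enzyme and check whether urea stripping restores signal. The matrix remains provisional until these controls support catalysis and HPLC shows dephosphorylated product from soluble versions of the leading peptides.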